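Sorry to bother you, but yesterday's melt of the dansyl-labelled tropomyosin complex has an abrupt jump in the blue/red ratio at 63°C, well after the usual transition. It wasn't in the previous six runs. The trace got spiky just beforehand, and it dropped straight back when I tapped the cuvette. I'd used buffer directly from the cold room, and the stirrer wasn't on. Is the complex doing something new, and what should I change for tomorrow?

That was almost certainly an air bubble. Cold buffer holds more dissolved gas, which comes out on heating and collects on the cuvette walls. A growing bubble gives a spiky trace and scatters excitation light, usually affecting the blue channel more, and your tap dislodged it. A protein transition wouldn't reverse with a tap.

Tomorrow, bring the buffer to room temperature and degas it under vacuum for 10 to 15 minutes before adding protein. Use a clean cuvette, fill it gently down the side and check the windows before starting. Stir slowly, with the bar below the beam and no vortex, and cover the cuvette to limit evaporation. If you have no vacuum, warm the buffer alone above your final temperature in a loosely capped bottle and let it cool.

Should the jump return, look at the cuvette while it's hot. Bubbles on the window call for more degassing. Haze or flecks would indicate aggregation, which is much less likely after six clean runs, and you could lower the concentration or stop the ramp earlier.

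Yesterday's main transition is probably usable if you exclude everything from the first spikes onwards and still have enough baseline. Check its midpoint against the other six first, because an unstirred sample can lag behind the block temperature.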